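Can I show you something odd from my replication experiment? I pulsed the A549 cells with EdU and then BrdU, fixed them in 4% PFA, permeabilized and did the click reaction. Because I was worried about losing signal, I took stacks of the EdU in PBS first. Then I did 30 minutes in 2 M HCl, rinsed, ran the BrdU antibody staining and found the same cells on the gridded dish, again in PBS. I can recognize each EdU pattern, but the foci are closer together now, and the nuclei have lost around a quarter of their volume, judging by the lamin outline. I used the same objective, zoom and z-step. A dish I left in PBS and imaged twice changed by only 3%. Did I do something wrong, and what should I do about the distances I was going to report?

You didn't do anything wrong. The likeliest cause is the HCl, since 2 M for 30 minutes is a standard BrdU treatment but denatures DNA and extracts histones. Even after PFA, a sudden move into much milder acid can shrink nuclei and draw foci together within minutes, though the mechanism is unsettled. Your PBS dish argues against repeat imaging or time as the cause, and the foci moving closer together suggests real shrinkage rather than just altered lamin staining.

Report the EdU to EdU distances from your first stacks, which were well worth taking. Don't pool them with the later measurements or apply one correction factor. A 25% volume loss means about 9% in length if shrinkage is uniform, but adherent nuclei often change more in height than in width.

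For EdU to BrdU distances, use the EdU foci as landmarks to register each nucleus back onto its first stack, then apply that transform to the BrdU channel. Start with an affine fit and test it on foci left out of the fitting. If the error is well below your distances, report them as corrected estimates and describe the method. Otherwise, use those images only for pattern classification and repeat the measurement.

Next time, I'd expose the BrdU with DNase I instead. Start around 10 to 50 U/mL in buffer containing magnesium and calcium for 30 minutes at 37 °C, and titrate, because overdigestion removes signal. Postfixing for 10 minutes in 4% PFA after the click reaction may help preserve structure. If DNase gives too little signal, try 1 M HCl for 10 to 20 minutes and rinse thoroughly to neutralize it. That is still an abrupt drop in pH and may shrink the nuclei just as much, so keep taking the first stacks for registration. Image a pilot before and after treatment, alongside one dish with your current acid step and one taken through the whole staining without acid or enzyme. That will confirm the cause and show which condition stays near your 3% baseline. Compare focus counts as well as volumes and spacing, because lost or merged foci inflate nearest-neighbor distances and can hide shrinkage.

Include an EdU-only dish too, because many BrdU antibodies also recognize EdU and can produce false overlap. Clone MoBU-1 is the usual choice to avoid that.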